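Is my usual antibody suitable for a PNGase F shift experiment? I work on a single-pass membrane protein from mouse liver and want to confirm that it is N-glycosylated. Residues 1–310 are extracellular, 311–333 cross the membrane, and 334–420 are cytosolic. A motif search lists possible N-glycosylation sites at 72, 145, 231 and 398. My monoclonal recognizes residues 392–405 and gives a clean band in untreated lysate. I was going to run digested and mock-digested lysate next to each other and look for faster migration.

Yes, use it. Detection is at risk when the epitope includes or borders an asparagine that actually carries a glycan, because PNGase F changes that residue to aspartate while removing the sugar. Your motif at 398 is in the cytosolic tail, which never meets the glycosylation machinery inside the endoplasmic reticulum. It carries no N-glycan, so the enzyme will leave your epitope alone.

Denature the lysate, incubate equal portions with and without enzyme, and blot them as you intended. A downward shift in the digested lane supports N-glycosylation.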